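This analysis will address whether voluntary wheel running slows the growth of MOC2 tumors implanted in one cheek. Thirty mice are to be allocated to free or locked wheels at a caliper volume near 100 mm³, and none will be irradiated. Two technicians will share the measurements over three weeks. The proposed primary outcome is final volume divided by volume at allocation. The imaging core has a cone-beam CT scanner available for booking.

Starting volumes will be validated before allocation. For irradiated P029 cheek tumors followed by one unblinded observer, readings near 100 mm³ often reflect almost no CT-visible tumor, and calipers record about 60% of CT change. It remains uncertain whether serial readings of unirradiated tumors share this behavior. Single-session MOC2 readings can match CT, but that is known for just one measurer, and others read higher.

Each technician will therefore assess a shuffled set of allocation-stage and vehicle-injected mice, without knowing implantation status or previous values. Each cheek will be read twice, with the order reshuffled, and impalpable tumors will be entered as zero.

If both technicians separate the groups reproducibly, blinded readings may determine entry. Otherwise, allocation will use CT, although improved balance is not assured. Scans will be taken under anesthesia, processed by automated left-right comparison, and inspected for segmentation failures.

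Caliper volumes can differ far more between people than CT volumes do between scans, particularly for small tumors. The primary ratio will therefore use imaged starting and final volumes, whichever entry method applies.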